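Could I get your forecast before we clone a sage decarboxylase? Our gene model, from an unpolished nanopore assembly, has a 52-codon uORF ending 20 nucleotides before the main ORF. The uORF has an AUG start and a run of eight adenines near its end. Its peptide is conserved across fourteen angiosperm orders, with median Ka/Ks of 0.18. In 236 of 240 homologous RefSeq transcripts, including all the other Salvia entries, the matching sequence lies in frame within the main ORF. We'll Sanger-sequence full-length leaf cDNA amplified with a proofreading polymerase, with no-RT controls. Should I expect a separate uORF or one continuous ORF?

A real uORF deserves consideration here, because plant S-adenosylmethionine decarboxylase transcripts carry a conserved regulatory one of about this length. If that is your enzyme, the model would look quite natural. But that explanation predicts a separate short ORF in the relatives too, whereas 236 of your 240 homologues, including every other Salvia, put this sequence inside the main protein.

The conservation across fourteen orders and the Ka/Ks of 0.18 don't rescue it. They show selection on an amino acid sequence, which is just what the enzyme's N-terminus would experience. Since nearly all the compared sequences are main-ORF sequence, those figures provide no evidence of independent translation.

Your sage could have acquired a recent frameshift, but your entry also stands apart in how it was produced. It comes from unpolished nanopore sequence, while RefSeq models generally rest on more accurate assemblies or transcripts. Miscounting a run of eight adenines is a characteristic nanopore error. It would shift the frame, produce a stop shortly afterwards and leave the annotation software to start the enzyme at the next suitable methionine. The spacing fits as well: if 20 nucleotides separate the stop from that AUG, restoring one missing adenine would bring the two segments into frame. The four exceptions could easily be similar errors and carry little weight.

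The remaining question is whether your test can distinguish these possibilities. Proofreading amplification and Sanger sequencing usually handle a run this short, and the no-RT controls cover genomic contamination. Slippage can blur the trace beyond the adenines, so read across them from both directions.

Expect one continuous ORF, most likely with nine adenines where the assembly shows eight, and with the supposed uORF encoding the start of the decarboxylase. I am very confident of the continuity and somewhat less so of the exact base count. Go ahead with the full-length cDNA, treating the upstream AUG as the start codon for your clone.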